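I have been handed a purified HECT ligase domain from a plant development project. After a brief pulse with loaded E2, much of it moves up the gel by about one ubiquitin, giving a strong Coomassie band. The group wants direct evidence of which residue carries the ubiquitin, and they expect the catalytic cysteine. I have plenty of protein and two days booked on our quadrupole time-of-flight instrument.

That would be a thioester, so our usual DTT step would cleave it. I needn't abandon gels and trypsin, though. Identification takes only a surviving fraction, and abundant cysteine or serine conjugates can keep enough diglycine through boiling, SDS-PAGE and overnight digestion.

The evidence is narrow and concerns ion traps, so I'll check our instrument. I'll charge an E2 and its active-site serine mutant with E1, ubiquitin and magnesium ATP for 30 minutes at 37 °C and pH 7.5, alongside reactions lacking ATP. Those bands get the same digest as the ligase. I'll omit thiol reductants throughout, and also iodoacetamide, whose double adduct mimics diglycine.

I'll search for 114.0429 Da on cysteine, serine, threonine and lysine, including charges three and four. A site needs an accurate precursor, localising fragments and absence from uncharged protein.

Heat and long incubation at pH 8 can still strip ubiquitin, so any scarce batch goes into SDS at room temperature. If only the standards work, I'll compare a three-hour Arg-C Ultra and Lys-C digest at pH 5 before doubting the cysteine.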